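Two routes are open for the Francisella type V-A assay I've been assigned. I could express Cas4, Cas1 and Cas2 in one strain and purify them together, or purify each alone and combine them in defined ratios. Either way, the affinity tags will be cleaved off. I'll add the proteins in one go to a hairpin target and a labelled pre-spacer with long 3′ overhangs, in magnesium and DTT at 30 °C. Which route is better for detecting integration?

Tags obstructing assembly would be most people's concern, but mine come off in both routes.

The choice really rests on whether mixing finished parts recreates a machine that assembled in the cell. It needn't. A subunit encountered free in solution may restrain an enzyme that works within the native assembly, and if that enzyme acts first, nothing follows.

My first-acting enzyme is Cas4, which must trim the overhangs. Some type I systems suggest that Cas1 will activate it. With separately purified Francisella proteins, though, Cas1 shuts it off, and simultaneous addition gives no detectable integration. Cas1 might alter Cas4 or might shield the DNA. The defined ratios would buy me an empty lane, and I could lose weeks remaking sound proteins. The co-purified complex does give products, which is an observed property of this system that I couldn't have deduced.

I'll take the co-expression route, since it suits a single addition, and check by SDS-PAGE that all three proteins come through the purification. If I later need separate proteins to control the ratios, I'll have to split the reaction. That means about 5 µM Cas4 alone on 10 nM pre-spacer for 30 minutes at 18 °C, titrated to spare the shortened DNA, followed by 1 µM Cas1, 5–10 µM Cas2 and target for 30 minutes at 30 °C.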